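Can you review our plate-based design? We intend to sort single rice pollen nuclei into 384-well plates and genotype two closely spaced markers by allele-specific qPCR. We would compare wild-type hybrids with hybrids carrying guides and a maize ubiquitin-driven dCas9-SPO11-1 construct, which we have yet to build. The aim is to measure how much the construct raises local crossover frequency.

Add plates of mixed parental pollen to every batch, and calculate (test − mixture)/(wild type − mixture) from the recombinant frequencies. In digital PCR on rice pollen, false recombinants can equal real ones across short intervals, shrinking an apparent increase. Your plates may share that problem.

For the construct, choose genomic SPO11-1. With your promoter, it restores fertility to Kitaake spo11-1 mutants, unlike the cDNA fusion.

Labs' results disagree, so test rescue in your nulls and background on your instrument. Then judge each line by its corrected ratio.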